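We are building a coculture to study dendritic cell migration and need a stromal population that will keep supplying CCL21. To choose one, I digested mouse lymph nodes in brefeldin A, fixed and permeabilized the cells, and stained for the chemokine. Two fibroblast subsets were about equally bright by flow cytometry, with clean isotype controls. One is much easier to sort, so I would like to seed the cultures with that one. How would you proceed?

CCL21 binds heparan sulfate, and you stained it only after permeabilization. Your convenient subset might therefore be coated with chemokine it cannot replenish. Neither brefeldin A nor clean isotypes exclude that.

Before seeding, stain matched aliquots, one cold and intact before fixation and permeabilization, and one afterward. For each subset, subtract the background-corrected surface median from the corrected total to approximate internal protein. Run Ccl21 qPCR on sorted cells as well. Whether your subsets differ in capture is unknown until you measure it, so choose one with both internal protein and transcript.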